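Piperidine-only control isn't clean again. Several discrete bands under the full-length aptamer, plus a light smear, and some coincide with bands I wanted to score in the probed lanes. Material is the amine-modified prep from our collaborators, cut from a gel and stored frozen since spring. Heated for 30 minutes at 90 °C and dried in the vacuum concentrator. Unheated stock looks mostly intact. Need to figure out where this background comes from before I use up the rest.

My first suspect for the discrete bands is cleavage at the amine-modified residues, if they are internal. Intact unheated stock doesn't exclude this or hidden damage, since both need piperidine to show up.

Ask your collaborators for the modification positions and chemistry, and whether they used UV shadowing. Then run a little stock untreated, heated in neutral buffer, and piperidine-treated, beside an A+G ladder and a piperidine-treated unmodified oligo of the same sequence. If the modification is aminoallyl-dU, count it when numbering bands, because it cleaves in both the formic acid and DMS reactions. Whether piperidine alone is enough is uncertain, and other amine linkers may not cleave at all.

1. Bands at modified positions, absent from the unmodified oligo, implicate the modification. Repurifying won't help, so try 10 to 15 minutes of cleavage, checking that the ladder still develops.
2. Bands at adjacent pyrimidines suggest UV damage during excision. Request a prep located using a sacrificial guide lane.
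3. Bands at purines suggest depurination, or oxidation if mainly at G, and either could explain the smear. Use fresh material stored in aliquots in TE at pH 8.
4. Background in both oligos points to your workup. Use fresh 10% piperidine and dry without heat.

Meanwhile, subtract weak background using an equally loaded control, and leave strongly overlapping positions unscored. If you need those positions, probe the unmodified aptamer after confirming that it binds similarly.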